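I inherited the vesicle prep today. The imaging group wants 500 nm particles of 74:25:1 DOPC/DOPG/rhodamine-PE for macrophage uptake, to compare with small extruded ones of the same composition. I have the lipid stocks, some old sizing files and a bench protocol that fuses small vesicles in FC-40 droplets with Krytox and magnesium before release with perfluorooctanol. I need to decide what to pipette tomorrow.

I am tempted to use one film for both sizes, but then charge would vary along with diameter. The droplet route retains DOPC and dye about a third as well as DOPG, so my large particles could end up around half DOPG.

First I'll confirm that a pilot fuses well, with no peak below 200 nm. Then I'll submit it and its feed for LC-MS with internal standards. Each lipid's product/feed signal ratio, divided by DOPG's, gives its retention r. My recipe will be target/r, normalized to 100%.

Using one third as a placeholder, I get 222:25:3, or 88.8% DOPC, 10% DOPG and 1.2% dye. That factor comes from a different ratio and the correction is unproven, so I'll try 7%, 10% and 14% DOPG and check yields.

I'll choose by LC-MS of the finished batches. Zeta potential against extruded standards in matching buffer is only supporting evidence, since residual Krytox or magnesium could move it. I must also warn the imagers that equal fluorescence need not mean equal lipid.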